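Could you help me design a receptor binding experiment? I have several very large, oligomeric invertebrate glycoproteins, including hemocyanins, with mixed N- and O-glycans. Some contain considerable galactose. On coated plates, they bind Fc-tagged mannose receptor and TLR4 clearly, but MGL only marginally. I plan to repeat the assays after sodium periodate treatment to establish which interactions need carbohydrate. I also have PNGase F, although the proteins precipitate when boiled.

Plan for binding to move in both directions. Periodate cleaves vicinal diols and leaves residues such as 3-substituted galactose or GalNAc intact, so it will not give you a carbohydrate-free blank.

1. Write down a forecast for every protein and receptor pair. This matters most. Strong binding that relies on exposed terminal sugars should decrease, and I expect losses for mannose receptor and TLR4 with either reagent. For your galactose-rich hemocyanins, expect marginal MGL binding to become substantial after oxidation, with little change after PNGase F. Proteins without suitable residues may stay negative. Improved access to inner sugars is plausible but has not been established, and other proteins or conditions may differ.

2. Put native, mock-treated, oxidized and digested samples on the same plate. Vary the periodate concentration, since exposure and destruction may dominate at different doses.

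3. Replace boiling with dissociation. Use 130 mM glycine with 2.5 mM EDTA at pH 8.6, and warm to 60 °C for 15 minutes. Cool, add PNGase F, and incubate at 37 °C for 24 hours. Replenish calcium before assaying. The enzyme leaves O-glycans and N-glycans bearing core α1-3 fucose.

4. Carry an enzyme-free aliquot through that procedure, because N-glycan removal can disassemble oligomers. Remember that oxidation tends to join subunits through Schiff bases.

5. Survey the remaining sugars by probing coated wells with a varied panel of labeled lectins. Amine labeling and resolving gels may both fail with oxidized material.

6. Investigate any increase. Test your other Fc fusions on the same sample, and the gaining receptor on an oxidized nonbinding glycoprotein. An increase limited to certain pairs makes indiscriminate aldehyde capture unlikely. Also reduce the aldehydes, and verify that EDTA and competing sugar inhibit C-type lectin binding to the oxidized sample.

Describe both modifications as partial when you publish. A signal that holds steady or grows may still depend entirely on carbohydrate.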